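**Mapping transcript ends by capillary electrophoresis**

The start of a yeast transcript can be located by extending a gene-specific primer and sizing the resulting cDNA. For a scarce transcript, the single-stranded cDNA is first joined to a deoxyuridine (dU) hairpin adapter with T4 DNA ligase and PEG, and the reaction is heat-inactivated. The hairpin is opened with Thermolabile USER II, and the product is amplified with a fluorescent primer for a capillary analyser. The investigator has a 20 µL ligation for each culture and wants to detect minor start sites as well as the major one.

Detection of rare ends depends heavily on purifying the ligation before opening the hairpin. Adding USER II directly appears economical, and the enzyme cuts free adapter almost completely in ligation buffer. In a completed, heated ligation, however, it opens only about a tenth of the ligated product. In fresh buffer after cleanup, it opens most of it. A column loses roughly a tenth, so the net gain is around eightfold. Closed hairpins amplify poorly whatever the detector, and extra cycles are unlikely to recover the missing ends.

1. Design the adapter with dU in the paired stem, where cleavage is better than in the loop.
2. Bring the cooled ligation to 50 µL with water.
3. Purify on a silica column that retains short single strands, such as RNA Clean & Concentrator, and elute in 16 µL water.
4. Add 2 µL of 10× CutSmart buffer and 2 µL of USER II (1 U/µL).
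5. Incubate at 37°C for 15 minutes. Neither more enzyme nor more time is an established substitute for cleanup.
6. Column-purify again to remove most short adapter fragments, which could form dimers with primers. No gel purification is needed at this stage.
7. Retitrate the PCR cycles to avoid overamplification, then size the products.

To verify cleavage, take a cDNA mimic of defined length through the whole procedure, including heating. Run equal amounts with and without USER II on a denaturing gel and quantify the intact ligated band:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

Measure column recovery separately with a product-sized oligonucleotide, then calculate:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Expect about 70% of ligated molecules to remain usable. This estimate rests on model oligonucleotides, and trace samples may recover less well. The cause of the inhibition is unknown.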